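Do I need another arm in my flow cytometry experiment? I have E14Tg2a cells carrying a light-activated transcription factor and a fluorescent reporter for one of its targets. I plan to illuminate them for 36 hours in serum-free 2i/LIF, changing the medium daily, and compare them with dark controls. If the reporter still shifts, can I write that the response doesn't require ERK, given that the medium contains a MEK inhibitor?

You need two more media. In these cells, serum-free 2i/LIF makes phospho-ERK undetectable for about four hours, but the signal creeps back from around eight. Much of your illumination would fall after that point. The medium can also flip an answer: NANOG represses its own gene in 2i and stops doing so with the MEK inhibitor alone.

Passage the cells at least twice in serum/LIF containing 1 µM PD0325901, and in plain serum/LIF alongside. Omit CHIR99021, which raises phospho-ERK even with PD0325901 present. Run lit and dark samples in each medium and calculate the shift within that medium, since resting fluorescence can differ.

PD0325901 alone in serum/LIF keeps phospho-ERK undetectable through 24 hours, but not every lab sees the same pattern. Lyse spare wells from all three media 2 and 24 hours after feeding, and probe one membrane for phospho-ERK and total ERK. Should both inhibitor media leak, try a higher dose or shorter feeding interval and blot again.

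Add the two serum arms, and write your sentence only if the reporter shifts while phospho-ERK stays down for all 36 hours.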